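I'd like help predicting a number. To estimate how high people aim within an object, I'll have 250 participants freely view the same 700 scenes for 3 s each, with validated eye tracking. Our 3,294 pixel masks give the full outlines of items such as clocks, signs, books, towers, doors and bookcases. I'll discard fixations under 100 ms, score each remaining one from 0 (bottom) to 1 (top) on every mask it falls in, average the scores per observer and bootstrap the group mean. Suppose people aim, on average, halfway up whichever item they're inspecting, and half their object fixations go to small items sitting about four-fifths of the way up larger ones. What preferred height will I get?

You will get about 0.60, although people really aim at 0.50.

Because the masks cover full outlines, a fixation on the middle of a clock also lands inside its tower, scoring 0.5 on the clock and about 0.8 on the tower. For every 100 object fixations, you therefore collect 100 scores averaging 0.5 and 50 extra scores averaging 0.8. The mean is (50 + 40)/150 = 0.60. Bootstrapping will only put a narrow interval around that biased value, since everyone sees the same nested objects.

Assign each fixation only to the smallest mask containing it, which should recover about 0.50, and check that against objects with no overlapping masks.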